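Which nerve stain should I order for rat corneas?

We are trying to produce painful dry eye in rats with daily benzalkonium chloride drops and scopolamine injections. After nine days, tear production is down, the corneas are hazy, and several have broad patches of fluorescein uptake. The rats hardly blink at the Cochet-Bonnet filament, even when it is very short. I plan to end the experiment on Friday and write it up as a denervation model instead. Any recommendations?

The haze and epithelial defects stand out, because they mean you measured sensation during acute injury. That reading cannot establish lasting denervation.

Guinea pigs on 0.2% benzalkonium chloride plus scopolamine are also nearly numb around day 10. Yet by day 21, on unchanged dosing, their edema and ulcers have mostly resolved and their corneas are hypersensitive. Stopping on Friday could mean missing the very pain state you wanted.

That timing rests on limited guinea pig evidence and may differ in rats, so run a pilot before buying antibodies. Have your veterinarian examine these eyes now and agree on humane endpoints. Where welfare permits, continue both agents for at least three weeks in total, with serial slit-lamp examinations and filament tests alongside saline controls.

Take a pain baseline only if edema and ulcers subside, dry eye signs persist, and the rats blink at longer filaments than controls do. Keep inducing through any subsequent treatment. If they remain numb instead, you will have a better reason to examine the nerves.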